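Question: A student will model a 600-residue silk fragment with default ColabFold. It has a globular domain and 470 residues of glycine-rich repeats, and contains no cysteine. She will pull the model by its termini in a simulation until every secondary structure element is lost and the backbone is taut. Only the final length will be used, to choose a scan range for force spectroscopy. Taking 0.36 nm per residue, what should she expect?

Model answer: Disulfides could hold loops closed and shorten the chain, but there is no cysteine to form them.

The starting model does depend on a search with low-complexity sequence. Such regions can be left nearly unaligned, probably because biased matches are suppressed, and then tend to be predicted as coil. ColabFold's MMseqs2 search may well do that here. A claim about the repeats' fold would call for checking per-residue depth and rerunning with Jackhmmer.

Her measurement, however, is made after all folding has been pulled out. A coil and a solenoid with the same sequence have the same covalent backbone, so they reach the same taut length. She should use the default model, expect about 600 × 0.36 = 216 nm, and set the scan range comfortably beyond that.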